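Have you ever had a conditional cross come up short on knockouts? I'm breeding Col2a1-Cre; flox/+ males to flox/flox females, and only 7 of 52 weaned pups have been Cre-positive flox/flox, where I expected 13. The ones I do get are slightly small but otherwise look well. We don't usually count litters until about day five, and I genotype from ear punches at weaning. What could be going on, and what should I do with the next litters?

This could still be chance, but I'd suspect some knockouts are dying before you count them. Getting 7 or fewer out of 52 happens about 3 to 4% of the time, and small survivors fit a cartilage defect. Col2a1-Cre mutants can die at birth from cleft palate or a small rib cage or weak airway, and mothers quickly eat them.

First, tabulate all four genotypes. Loss of knockouts should leave the other three about equal. If both Cre-positive flox/flox and Cre-negative flox/flox are scarce, or unexpected genotypes appear, check the assay and add a deleted-allele PCR, since germline recombination can disguise a deleted allele. If Cre-negative flox/flox pups are plentiful and Cre-positive flox/+ pups equally overrepresented, consider linkage between Cre and your gene.

For the next litters, check daily from E18.5, count at birth with minimal disturbance, and look for milk spots and labored breathing. Genotype every carcass and inspect its palate. If pups vanish between day five and weaning, check teeth, offer wet food and wean later.

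If the shortage persists without bodies, genotype three or four litters at E18.5 and stain skeletons with Alcian blue and alizarin red. Normal ratios then would place the loss around birth. Survivors may be the weakest deleters, so measure recombination in their cartilage, and consider inducible Acan-CreERT2 if you need adults.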